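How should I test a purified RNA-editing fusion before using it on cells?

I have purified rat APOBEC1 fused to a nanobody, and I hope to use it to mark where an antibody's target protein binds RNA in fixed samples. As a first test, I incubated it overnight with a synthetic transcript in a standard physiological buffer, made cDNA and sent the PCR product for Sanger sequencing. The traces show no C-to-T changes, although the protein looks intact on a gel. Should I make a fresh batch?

Best answer: Keep the batch and lower the salt. This purified enzyme can be strongly inhibited by both salt and cooling. Expect only about 25% editing under favorable conditions, and nothing visible by Sanger at 75 mM NaCl or at 25 °C. Physiological buffer can therefore make good protein look dead.

1. Use 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, with about 20 mM final NaCl.
2. Count every source of salt. Each component contributes its salt concentration × added volume / reaction volume. Protein stored in 300 mM NaCl brings in 75 mM if it fills a quarter of the reaction, so use concentrated stock.
3. Incubate about 1.2 µM enzyme with 0.1 µM of a roughly 300-nucleotide RNA for 16 hours at 37 °C.
4. Include a no-enzyme control and reactions at 20, 50, 75 and 150 mM NaCl.
5. Calculate T/(C+T) from sense-strand peak heights, especially at unpaired cytosines following A or U. A minor T peak near 25% is a success, while anything below roughly 5–10% disappears into noise.

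In fixed samples, the same sensitivity gives you a reversible off switch. After the primary antibody, bind the fusion and wash away the excess on ice in phosphate-buffered saline, which suppresses premature editing. Rinse twice in cold low-salt buffer, then incubate in that buffer overnight at 37 °C.

Titrate the fusion around 1 µg/mL, because too much or too little reduces specificity. Background will be substantial, so keep edit clusters shared by three replicates and subtract those in buffer-only controls. Confirm that known sites are enriched relative to a control without primary antibody.

These limits rest on one fusion and one RNA, and results from other labs are mixed. Let your own salt series decide what your construct tolerates.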